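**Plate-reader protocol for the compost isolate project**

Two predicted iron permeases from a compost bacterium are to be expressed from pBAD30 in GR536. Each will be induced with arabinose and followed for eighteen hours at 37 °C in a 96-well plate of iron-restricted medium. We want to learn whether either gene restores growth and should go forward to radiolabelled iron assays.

1. Use pBAD30 carrying a gene unrelated to metals as the negative control, or use the cloning-site-deleted vector. GR536 contains prophage ϕ80, and intact empty pBAD30 promotes its early lysis. Simply adding an insert can reduce that loss of cells, so beating empty vector proves little.

2. Give plasmid-free GR536 its own wells. Some lysis can remain with the replacement control, and these wells show what the mutant achieves unaided.

3. Include inactive permease variants if available, because true rescue should require a working protein.

4. Load every strain in both low-iron and iron-replete medium, with equal arabinose and no antibiotic. The replete wells reveal advantages unrelated to iron shortage.

5. Collect OD600 every six minutes and examine the region below 0.25 on a linear scale. An eighteen-hour endpoint would conceal an early dip.

6. Send a permease for radiolabelled uptake assays only when it outgrows the plasmid-free host and the control constructs specifically in low iron. Score a gene that merely matches them as showing no complementation.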